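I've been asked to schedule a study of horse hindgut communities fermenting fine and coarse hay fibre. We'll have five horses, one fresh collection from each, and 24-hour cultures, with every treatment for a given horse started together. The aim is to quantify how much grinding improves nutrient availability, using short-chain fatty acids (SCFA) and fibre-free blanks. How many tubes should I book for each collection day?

Day-to-day drift would be most people's worry, but each horse's comparisons all happen within one run.

What bothers me is that nothing on the list supplies the vehicle without its contents. Vehicles can act on cells, and their effects then get booked to the payload. Empty lipid-protein delivery disks can expand mouse blood progenitors, for reasons still unknown. My vehicle is the hay fragment, and if small fragments help merely as solids, I'll overestimate availability. With one collection per horse, I can't add matched controls later.

Nutrient-free beads can give gut cultures a modest SCFA increase, larger for finer beads, that is still there after 24 hours in 5% glucose. Other labs get mixed results, so I need to look for it in horses rather than assume it.

I'll book washed beads in both fibre sizes at 50, 200 and 500 mg per 2 mL, plus a bead-free tube. All seven get glucose, or there would be little fermentation to enhance. Running them at 5% and at a hay-like yield makes fourteen. With two hays and the blank, that's seventeen tubes per horse before replicates and sterile pH checks.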